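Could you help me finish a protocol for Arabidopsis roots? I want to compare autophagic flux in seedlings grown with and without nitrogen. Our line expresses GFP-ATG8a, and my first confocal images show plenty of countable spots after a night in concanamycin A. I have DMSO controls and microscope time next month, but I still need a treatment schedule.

Most people take the incubation that fills healthy wild-type roots with spots. However, prolonged treatment also disturbs membrane traffic, and any reporter aggregates or other labeled structures it produces would be scored as flux.

Make an autophagy-null line, such as atg5 expressing the same reporter, the center of your pilot. Give both genotypes drug or DMSO on both media, sampling from an hour to overnight in three independent runs. Confirm loss of vacuolar acidity, and watch the starved mutants for damage.

At each time, subtract mean spots per cell in DMSO from the mean in drug. Existing aggregates in atg5 are acceptable, since you are judging the change. A reproducible wild-type gain, with vacuoles impaired, marks the earliest usable time. The first drug response in atg5 marks the latest, unless saturation or injury comes sooner.

Pick one intermediate time for both media, even though longer incubation gives more spots. At that time, check that the confidence interval for the mutant's change excludes anything that would alter your nitrogen comparison. If no time qualifies, try another dose or inhibitor.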